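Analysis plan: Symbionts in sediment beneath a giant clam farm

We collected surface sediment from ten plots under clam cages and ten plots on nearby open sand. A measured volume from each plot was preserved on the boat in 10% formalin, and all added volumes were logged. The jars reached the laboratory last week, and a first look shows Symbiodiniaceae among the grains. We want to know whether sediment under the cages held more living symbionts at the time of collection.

The primary outcome will be the density of cells that exclude trypan blue in the preserved sediment. Although formalin has killed everything in the jars, Symbiodiniaceae that entered it alive reportedly still resist brief staining, whereas those already dead turn blue. We will use appearance only for identification, because counting intact cells as living would probably inflate the result.

**Validation.** Evidence for this behavior is limited, so controls will come first. We will isolate symbionts from fresh clam tissue, heat-kill half, and fix healthy, killed and mixed portions in 10% formalin. They will be stored and processed as much like the sediment as possible. Healthy cells must remain brown, killed cells must stain, and mixtures must return their known proportions. We will adjust staining and homogenization as needed, and report intactness alone only if the controls cannot be separated.

**Preparation.** Each sample will be homogenized for about five seconds under fume extraction and passed through 120 µm and then 20 µm nylon mesh. We will combine 300 µL of filtrate with 200 µL of 0.4% trypan blue, giving 0.16%, and wait five minutes.

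**Scoring.** Eight hemocytometer counts will be made in brightfield with a 20× objective. Eligible cells will be round, about 6–12 µm wide, and show organelles and a prominent pyrenoid or accumulation body, confirmed at higher power. Golden-brown cells will be recorded as alive at fixation and blue cells as dead.

**Analysis.** The live fraction will be brown/(brown + blue). Live density will be the chamber concentration of brown cells multiplied by the total dilution, including fixative and the 5/3 staining factor. Plots will be the replicates. Those without detectable cells will contribute zero density and no fraction. We will draw no conclusions about other algae or about the symbionts' ability to divide.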